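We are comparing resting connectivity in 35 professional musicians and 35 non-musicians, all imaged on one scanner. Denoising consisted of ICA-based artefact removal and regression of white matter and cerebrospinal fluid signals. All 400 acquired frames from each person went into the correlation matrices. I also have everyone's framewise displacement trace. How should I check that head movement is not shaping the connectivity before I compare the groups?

The usual first move is to correlate each connection with mean framewise displacement across participants, and here that is right. It can mislead after scrubbing, when the average omits the worst movements and people lose different amounts of data. Your participants all contribute 400 frames, so the average includes every movement and there is no data loss to test.

Compute those correlations, then permute mean displacement across participants to obtain a null distribution. If the observed and null densities overlap by more than 95%, proceed with your comparison. Otherwise, revisit the denoising.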